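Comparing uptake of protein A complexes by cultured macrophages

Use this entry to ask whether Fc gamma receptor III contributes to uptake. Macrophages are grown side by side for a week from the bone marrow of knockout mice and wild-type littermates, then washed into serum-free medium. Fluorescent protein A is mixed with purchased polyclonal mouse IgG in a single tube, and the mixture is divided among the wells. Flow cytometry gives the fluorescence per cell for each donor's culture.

A knockout comparison can mislead when protein A forms its complexes with each animal's own antibodies. Strains may differ in IgG amount or subclass, so experiments in living mice need a common IgG supplement before a weaker response is credited to the missing protein. Here, washed cells in serum-free medium all receive complexes from one tube. The donors' antibodies take no part, and the ordinary comparison is valid.

1. Check viability and macrophage markers, and plate equal numbers of live cells. Unhealthy or immature cultures can take up less material regardless of genotype.
2. Put both genotypes on every plate, with several donor mice for each. This keeps plate and day effects out of the comparison.
3. Assign each culture to complexes at 37 °C, complexes on ice, and medium alone. The cold wells estimate surface binding, and the medium wells show autofluorescence.
4. Incubate all wells for the same period, chosen while uptake is still rising. A plateau can hide a difference in rate.
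5. Stop with cold buffer, wash, and acquire live single cells at fixed instrument settings. Chilling halts uptake, and dead cells bind label nonspecifically.
6. Subtract each culture's cold median fluorescence from its warm median fluorescence. The remainder approximates the internalised signal.
7. Average replicate wells to give one value per mouse, because wells from one donor are not independent.
8. Calculate the fractional reduction as 1 − (mean knockout uptake / mean wild-type uptake), and give a confidence interval based on the donors. The interval shows how large or small a contribution the data allow.

Read a clear reduction as evidence that the receptor contributes to uptake of these complexes. If uptake is similar and the interval is narrow, report that the receptor is not required in this assay. There is no need to profile the donors' sera or inject them with IgG.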